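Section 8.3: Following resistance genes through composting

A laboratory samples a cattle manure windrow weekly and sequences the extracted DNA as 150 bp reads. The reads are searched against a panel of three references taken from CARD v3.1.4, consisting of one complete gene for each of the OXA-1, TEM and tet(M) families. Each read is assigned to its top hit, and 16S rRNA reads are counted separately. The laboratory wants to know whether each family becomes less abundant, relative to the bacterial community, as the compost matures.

Top-hit counting is suitable here. It becomes misleading when a database offers several names for the same sequence. The complete CARD v3.1.4 release, for example, lists OXA-33 and OXA-140, which are shortened copies of OXA-4, so reads from one gene can be scattered among labels. Such hits must be traced to the full-length allele and confirmed by assembly.

This panel, however, holds one complete reference for each of three unrelated families. No entry is contained in another, and there are no labels to merge. Proceed in the ordinary way.

1. Apply the same identity and alignment-length thresholds to every sample.
2. Count each accepted read once, under its top hit.
3. Calculate copies per 16S rRNA gene as (gene reads / gene length) / (16S reads / 16S length).
4. Plot each family's value against the age of the compost.

Label the results by family, as in "OXA-1 family genes." A single representative also collects reads from its close relatives, so the counts do not identify an allele, and the laboratory's question does not require one.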